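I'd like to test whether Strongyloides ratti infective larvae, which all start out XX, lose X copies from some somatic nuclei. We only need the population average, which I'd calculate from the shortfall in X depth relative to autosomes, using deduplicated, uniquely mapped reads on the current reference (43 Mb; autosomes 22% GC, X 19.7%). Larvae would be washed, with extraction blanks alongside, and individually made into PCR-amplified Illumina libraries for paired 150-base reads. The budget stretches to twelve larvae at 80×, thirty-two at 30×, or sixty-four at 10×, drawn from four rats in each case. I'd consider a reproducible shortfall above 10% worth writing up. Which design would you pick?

Even at 10×, a 43 Mb genome gives you about 1.4 million read pairs per larva, so counting error on a whole-chromosome depth ratio will be well under one percent. Extra depth buys very little against a 10% threshold. More larvae do help average out biological and library variation, and all three options use four rats, so precision favours sixty-four.

The harder issue is whether an intact XX larva would give a ratio of one. PCR-amplified libraries tend to under-represent very AT-rich fragments, and around 20% GC that decline can be steep, especially with the amplification a single larva needs. Your X is 2.3 percentage points poorer in GC than the autosomes, so the bias points in the same direction as chromosome loss. Results differ between labs on how much this shifts X depth, and I can't predict its size, but it could plausibly reach your threshold, and it would recur in every larva from every rat. Reproducibility would therefore not distinguish it from biology.

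Washing and blanks address contamination, while deduplication removes extra copies without restoring fragments that were never recovered. Unique mapping does not fix the bias either, and depth should of course be averaged only over positions where unique mapping is possible.

Fortunately, chromosomes this close in mean composition should have plenty of sequence with overlapping GC content. Real loss of X copies would lower X depth relative to autosomal sequence of the same composition, whereas amplification bias would put both on the same curve of depth against GC. Each 10× library should have ample reads to estimate that curve.

I would pick sixty-four larvae at 10×, and calculate the shortfall after correcting each library for fragment GC content, with the curve fitted on autosomes alone. Test the correction on held-out autosomal regions chosen to match the X in composition. If those return to one while the X remains more than 10% short across the four rats, write it up as evidence consistent with somatic X loss. If they also fall short, the deficit cannot yet be credited to loss, and you would need PCR-free libraries from pooled larvae.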